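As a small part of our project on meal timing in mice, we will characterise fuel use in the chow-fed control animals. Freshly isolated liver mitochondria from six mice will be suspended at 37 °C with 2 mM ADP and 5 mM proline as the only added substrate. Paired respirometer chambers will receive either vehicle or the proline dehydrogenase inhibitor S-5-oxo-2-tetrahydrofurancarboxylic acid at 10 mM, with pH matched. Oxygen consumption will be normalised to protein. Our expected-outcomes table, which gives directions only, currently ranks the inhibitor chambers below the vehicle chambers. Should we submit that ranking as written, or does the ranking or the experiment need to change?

Your ranking depends on proline supporting measurable respiration and on the inhibitor reaching its target while you record. Liver is well supplied with proline dehydrogenase, and because the enzyme is associated with the inner membrane, it stays with the mitochondria through isolation. The washes remove cytosol and much of the endogenous fuel, which makes the contribution from added proline easier to see.

Once in the matrix, proline is oxidised to pyrroline-5-carboxylate, passing electrons to ubiquinone. That product can go on to glutamate, generating NADH, and the glutamate can be oxidised further or exported. Leaving out malate may limit the later steps, but the first needs no partner substrate. All of this oxygen consumption depends on proline passing through the inhibited enzyme, and you are adding no glutamate or succinate that could bypass it. With 2 mM ADP in ordinary phosphate-containing respiration medium, low demand for ATP synthesis should not conceal a difference in fuel supply.

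The inhibitor is a reversible proline analogue, so its effect would be lost if you pretreated the mitochondria and then washed them. Here it goes into the chamber and remains throughout the measurement, at twice the proline concentration. Competition and incomplete entry into the matrix could leave some activity, and residual endogenous fuel will support some respiration in both chambers. Those affect the size of the gap, which your table does not predict.

Acidification from a 10 mM addition is covered by your pH matching. Reversing the ranking would require the compound to act as a substantial fuel or uncoupler, and neither is likely for this small, polar analogue. Pairing chambers from each preparation also means that an error in its protein assay scales both rates equally.

Submit the ranking as written, with inhibitor chambers below vehicle chambers, and keep the experiment unchanged. I am confident in that direction.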